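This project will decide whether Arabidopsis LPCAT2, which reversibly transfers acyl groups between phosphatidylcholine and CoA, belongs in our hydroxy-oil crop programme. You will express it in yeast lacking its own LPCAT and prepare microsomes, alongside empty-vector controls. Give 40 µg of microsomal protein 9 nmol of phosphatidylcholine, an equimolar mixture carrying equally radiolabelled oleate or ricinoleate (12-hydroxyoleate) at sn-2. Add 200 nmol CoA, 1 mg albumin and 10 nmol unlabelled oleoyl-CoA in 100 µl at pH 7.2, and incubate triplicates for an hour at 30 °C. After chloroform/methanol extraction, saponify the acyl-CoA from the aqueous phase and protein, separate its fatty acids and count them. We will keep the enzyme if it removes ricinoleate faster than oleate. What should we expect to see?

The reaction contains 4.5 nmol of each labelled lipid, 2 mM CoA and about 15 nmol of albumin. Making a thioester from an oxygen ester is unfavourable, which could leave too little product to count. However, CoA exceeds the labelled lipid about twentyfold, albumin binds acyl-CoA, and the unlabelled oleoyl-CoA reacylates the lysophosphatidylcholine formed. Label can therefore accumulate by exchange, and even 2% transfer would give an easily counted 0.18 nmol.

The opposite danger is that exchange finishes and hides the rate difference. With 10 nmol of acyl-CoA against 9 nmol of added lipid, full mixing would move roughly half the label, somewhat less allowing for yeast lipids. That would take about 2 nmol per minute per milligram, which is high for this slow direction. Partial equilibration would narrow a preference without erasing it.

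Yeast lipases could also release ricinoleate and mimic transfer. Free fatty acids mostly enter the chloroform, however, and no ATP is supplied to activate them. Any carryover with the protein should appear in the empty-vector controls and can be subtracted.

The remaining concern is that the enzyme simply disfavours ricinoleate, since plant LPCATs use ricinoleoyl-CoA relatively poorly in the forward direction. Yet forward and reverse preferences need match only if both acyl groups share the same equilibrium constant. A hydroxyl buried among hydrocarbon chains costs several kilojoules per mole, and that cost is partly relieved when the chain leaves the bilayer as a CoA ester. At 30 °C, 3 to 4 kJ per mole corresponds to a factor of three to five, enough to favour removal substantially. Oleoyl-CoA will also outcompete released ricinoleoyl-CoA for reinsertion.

All of this concerns formation, whereas the counts reflect formation minus breakdown. With only a nanomole or so of product in 40 µg of unpurified protein, thioesterase activity of about 0.4 nmol per minute per milligram could consume it within the hour. The resulting free acid would enter the chloroform, and subtracting controls would not restore it. Comparing the two labels therefore assumes that their CoA esters survive equally well.

That assumption fails, although this conclusion rests on limited experimental evidence from yeast microsomes, since the quantities given do not predict it. Albumin preserves oleoyl-CoA, while ricinoleoyl-CoA is cleaved almost completely, even with unlabelled acyl-CoA present. Counting the free acids from one pilot tube would make the loss visible.

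The expected result as written is an oleate-dominated acyl-CoA fraction with trace ricinoleate, which would misrepresent the enzyme. Measure transfer as acyl-CoA plus free fatty acid for each chain, subtracting empty-vector values, and confirm that dithionitrobenzoic acid in excess over thiols blocks release. Measured that way, LPCAT2 is likely to favour ricinoleate and stay in the programme.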